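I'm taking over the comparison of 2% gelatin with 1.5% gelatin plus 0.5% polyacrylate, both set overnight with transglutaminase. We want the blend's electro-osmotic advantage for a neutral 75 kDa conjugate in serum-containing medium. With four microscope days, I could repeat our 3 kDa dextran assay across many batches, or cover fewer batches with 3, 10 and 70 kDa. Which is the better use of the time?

The first route assumes that a ratio found at one size holds at another. That works when both materials hinder larger molecules by the same factor, but equal amounts of polymer can build unequal pores. Polyacrylate may disturb crosslinking, leaving the conjugate freer than it is in gelatin. I could end up with a very precise underestimate of the blend's advantage.

I'll take the size series. Even in 2% gels, the larger dextran can lose half its mobility in gelatin and gain half in the blend, relative to 3 kDa, which stretches fourfold to about twelvefold. Other labs don't consistently see this, so it needs checking here.

Each size gets at least three channels per gel in our serum medium, with field-off subtraction and a field calculated from measured resistance. I'll list the three ratios separately and quote the 70 kDa one for the conjugate.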